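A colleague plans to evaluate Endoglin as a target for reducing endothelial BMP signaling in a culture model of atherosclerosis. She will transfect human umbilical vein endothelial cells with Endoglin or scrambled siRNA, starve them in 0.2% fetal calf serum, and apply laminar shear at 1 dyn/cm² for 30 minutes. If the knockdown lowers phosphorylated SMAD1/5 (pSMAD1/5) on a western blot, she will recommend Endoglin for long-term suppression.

She can expect that drop, but it would be a poor basis for her recommendation. In 20% serum, knockdown makes no detectable difference after 30 minutes of shear, and after 24 hours it markedly raises pSMAD1/5, the opposite of what she wants. Her main experiment should shear both siRNA groups in full medium, containing 20% serum and 50 µg/mL endothelial cell growth supplement, with harvests at 30 minutes and 24 hours. Whether intact arteries behave this way is unknown. If knockdown raises her late signal, she should not advance it as a way to suppress signaling in this model.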